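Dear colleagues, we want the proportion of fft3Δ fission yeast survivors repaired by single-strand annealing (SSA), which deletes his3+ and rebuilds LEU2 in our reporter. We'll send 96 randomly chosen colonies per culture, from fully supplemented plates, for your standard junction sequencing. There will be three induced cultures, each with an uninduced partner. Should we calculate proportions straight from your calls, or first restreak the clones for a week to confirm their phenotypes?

Thanks for the details. Most people would worry about recombinants that predate induction, but your uninduced partners measure that background.

A rebuilt marker in a chromatin mutant also raises the question of whether detection depends on anything beyond repair. When it does, true events can slip into the negative class. On selective replicas, fft3Δ colonies can carry the SSA product yet fail to grow, and be mistaken for end joining. That error needs growth without leucine to determine either which colonies are sampled or how they are classified. Yours are picked from supplemented medium and classified by sequence, so it has no way in.

Please use the calls directly, as restreaking wouldn't change them. We'll report intact LEU2 with the intervening DNA lost as SSA, and list failed reactions as unresolved. Calculate each culture's proportion and apply your usual background correction.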